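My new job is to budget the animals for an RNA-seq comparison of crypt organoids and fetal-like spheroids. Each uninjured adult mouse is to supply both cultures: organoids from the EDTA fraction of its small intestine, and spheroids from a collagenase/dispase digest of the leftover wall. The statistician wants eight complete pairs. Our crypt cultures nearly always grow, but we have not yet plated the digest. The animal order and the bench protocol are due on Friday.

The order depends on how I seed the digest. Embedded straight into Matrigel, it will probably fail in about two thirds of animals, so eight pairs would cost roughly 24 mice. I should not budget for those losses as biological variation, because allowing the cells to attach before covering them should prevent most of them.

My protocol will read as follows. Spread washed cells in 250 µL liquid EGF/Noggin/R-spondin medium over 150–200 µL of already set Matrigel in each 24-well plate well. Incubate for an hour at 37°C. Remove the fluid gently, overlay 100–150 µL Matrigel, and allow it to set. Add 500 µL of the same medium with 10 µM Y-27632, and switch to basal medium after two days. Crypts go in normal domes.

I will request eight mice plus a few spares, subject to a small pilot, since this rests on one laboratory's experience. Before extracting RNA, I will passage away the mesenchyme and check epithelial markers. Expression differences may reflect lineage and medium as well as cell state.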